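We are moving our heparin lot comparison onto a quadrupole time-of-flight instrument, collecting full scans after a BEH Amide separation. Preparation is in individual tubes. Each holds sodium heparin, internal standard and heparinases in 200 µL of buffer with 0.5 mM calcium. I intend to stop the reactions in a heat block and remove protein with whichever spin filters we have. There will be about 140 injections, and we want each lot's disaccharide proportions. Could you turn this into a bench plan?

The essential addition is EDTA after digestion. Your heat block will stop the enzymes, but calcium will pass through the spin filters, and BEH Amide is reported to lose resolution rapidly when such digests are injected without a chelator. Accurate mass cannot rescue overlapping isomers, because their masses are identical.

1. Choose 30 kDa regenerated cellulose filters. Polyethersulfone and polypropylene devices may release PEG-like polymers that crowd full scans. Run water and acetonitrile through one unit and look for a ladder with 44 Da spacing.
2. Add any calcium or magnesium from the samples to the buffer's contribution. Sodium heparin should bring little, so 2.5 mM EDTA gives you about a fivefold excess.
3. Let digestion finish while calcium is still available to the enzymes. Then add EDTA using volume = digest volume × 2.5 / (stock mM − 2.5). Your tubes each need 5.1 µL of 100 mM stock, as do standards and blanks.
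4. Cap the tubes and hold them at 95 °C for 10 minutes.
5. Spin at about 3,400 × g for 5 minutes, then filter the supernatant at the same settings.
6. Combine equal volumes of filtrate and acetonitrile in glass inserts, which leaves 1.25 mM EDTA.
7. If the column is new, inject processed pooled digest until the separation settles. Reinject that pool between lots to follow retention, peak width and isomer resolution.

This advice rests on one laboratory's experience, with an unproven mechanism and a dose that was never optimized. Verify performance for heparin on your instrument, including a comparison of signal with and without EDTA, ideally on a spare column. If you lose too much signal, send the EDTA window to waste or use less while still exceeding the metals.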